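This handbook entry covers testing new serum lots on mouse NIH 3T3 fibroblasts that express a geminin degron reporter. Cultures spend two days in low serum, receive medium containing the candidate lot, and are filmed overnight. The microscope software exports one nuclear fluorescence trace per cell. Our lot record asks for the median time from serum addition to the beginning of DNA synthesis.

Reporter onset shows APC/C-Cdh1 inactivation, which can precede detectable synthesis after starvation. The gap is about an hour in starved MCF10A cells, but that estimate has narrow support and must be remeasured for 3T3.

1. Film refed and continuously cycling wells together, because the gap depends on growth history.
2. Obtain each onset, t0, from F(t) = a + b·t + c·max(0, t − t0). Keep this detector throughout, since changing it shifts the gap.
3. When many cells are entering S phase, give EdU for 10–15 minutes and fix at once, so labeling reflects current synthesis.
4. Match cells to traces and sort them into 20–30 minute bins of time since onset. Aim for over 50 cells per bin to steady the medians.
5. For each condition, set d where median EdU climbs and remains above reporter-low G1 cells. Check that replicates agree and cycling wells give nearly zero.
6. Record the median of t0 + d − serum addition time. Label any uncorrected value as APC/C-Cdh1 inactivation, because it may understate the time to synthesis.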